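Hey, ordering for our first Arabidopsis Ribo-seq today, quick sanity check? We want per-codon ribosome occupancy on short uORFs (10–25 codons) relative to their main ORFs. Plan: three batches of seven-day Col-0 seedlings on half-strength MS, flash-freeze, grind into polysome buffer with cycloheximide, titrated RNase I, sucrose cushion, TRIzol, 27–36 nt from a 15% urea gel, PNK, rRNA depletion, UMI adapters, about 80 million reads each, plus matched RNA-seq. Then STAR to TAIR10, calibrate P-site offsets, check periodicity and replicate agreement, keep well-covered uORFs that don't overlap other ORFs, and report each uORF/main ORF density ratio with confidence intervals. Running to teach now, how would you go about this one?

Your ratio works if ribosomes on uORFs and main ORFs are captured and counted comparably, so I looked for steps that treat them differently.

Cycloheximide pretreatment can pile ribosomes up near start codons, but you freeze first and add it only at lysis, which removes much of that concern. Scanning subunits and RNA-binding proteins can protect leader fragments, though your periodicity check should expose substantial contamination. UMIs handle PCR duplication, and excluding overlaps removes most ambiguous assignments.

The gel cut is more troublesome. Arabidopsis footprints center on roughly 28 nt, so a 27 nt boundary already risks clipping well-digested ones. Ribosomes with an empty A site can also leave fragments of roughly 21 nt after RNase I, and cycloheximide cannot be assumed to eliminate these, though results differ between labs and their share is usually minor. They would survive the cushion and TRIzol, then stay behind in the gel. Across hundreds of codons that loss largely averages out, but a short uORF dominated by one slowly decoded codon could lose much of its signal. The remaining reads would still look periodic and reproducible.

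The ends of each ORF create another imbalance. Initiating and terminating ribosomes produce peaks that barely affect a long ORF's average. As a rough illustration, a start peak worth twenty extra codons of signal doubles the density of a 20-codon uORF but adds only five percent to a 400-codon ORF. That could be mistaken for heavier translation.

I would order with two changes. Widen the cut to about 18–36 nt, with suitable markers and offsets calibrated for each length, accepting some extra rRNA reads. Then calculate the ratio from interior codons, omitting roughly the first three and last two from both ORFs and reporting those peaks separately. I am quite sure the end peaks could distort your ratios. I am less sure how much the short footprints matter, but you cannot recover them later.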